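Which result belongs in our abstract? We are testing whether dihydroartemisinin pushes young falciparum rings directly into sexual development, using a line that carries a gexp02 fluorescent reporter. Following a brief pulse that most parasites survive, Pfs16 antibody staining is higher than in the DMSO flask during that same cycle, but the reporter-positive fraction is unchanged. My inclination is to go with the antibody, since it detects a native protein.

So far, you can claim increased Pfs16 positivity, with no confirmed increase in conversion. Detecting a native protein does not show that a cell is becoming a gametocyte. Pfs16 can rise on its own in the cycle in which rings meet this drug, possibly because some sexual genes are activated without development following. The observations behind this are few and the cause is unproven, but the gap can be enough to make no effect look like induction.

Your reporter supplies the independent evidence, and you can test it against morphology. Repeat the pulse, wash, and add N-acetylglucosamine. Count total parasitaemia in both flasks the next day, before rupture. Four days after treatment, use Giemsa smears to count plainly elongated or D-shaped gametocytes per red cell. Express that gametocytaemia as a percentage of each flask's day-1 parasitaemia, and look again later for stragglers.

Then compare treated-to-DMSO ratios across all three readouts. If only the antibody's ratio rises, report no detectable increase in conversion, restricting that statement to rings within the treated cycle.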